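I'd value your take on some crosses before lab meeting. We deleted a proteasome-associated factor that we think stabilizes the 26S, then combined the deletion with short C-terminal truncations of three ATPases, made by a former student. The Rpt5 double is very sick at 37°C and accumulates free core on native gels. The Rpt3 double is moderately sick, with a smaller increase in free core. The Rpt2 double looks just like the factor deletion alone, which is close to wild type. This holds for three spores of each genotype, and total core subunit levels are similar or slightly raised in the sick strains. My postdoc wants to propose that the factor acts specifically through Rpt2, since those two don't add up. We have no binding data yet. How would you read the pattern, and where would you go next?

The Rpt2 result doesn't yet support your postdoc's model. Since the deletion is nearly wild type, a healthy double could simply mean that the Rpt2 truncation does little. Check how much the student removed: losing just the last residue weakens Rpt3 and Rpt5 docking but can spare Rpt2, possibly because its HbYX tyrosine still binds the core. Epistasis would be persuasive only if that truncation had a clear defect which the deletion failed to worsen. My reading is that the factor supports 26S assembly or stability, and becomes important when docking is weakened.

I'd proceed in this order:

1. Sequence the inherited alleles and blot for each ATPase, confirming that no wild-type copy or covering plasmid remains. If Rpt2 retains part of its HbYX motif, delete all three residues and repeat the cross. That allele alone is viable and leaves enough 26S to assay, though any effect may still be milder than for the other tails.
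2. Compare wild type, all singles and all doubles at 30°C and 37°C, by spotting and native gel. The Rpt5 and Rpt3 truncations alone might explain their doubles.
3. Restore the factor on a low-copy plasmid, which should return each double to its truncation's phenotype.
4. Blot native gels for base and lid, keeping ATP and magnesium present. Intact free regulatory particle suggests poor docking or stability, whereas subcomplexes suggest defective assembly. Free core alone is ambiguous, especially with Rpn4 feedback raising subunit levels.
5. Pull down the tagged factor from each truncation strain. Losing association only in the Rpt2 mutant would give your postdoc real support.

For lab meeting, I'd present the alleles' differing sensitivities as the result and Rpt2 as one hypothesis.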